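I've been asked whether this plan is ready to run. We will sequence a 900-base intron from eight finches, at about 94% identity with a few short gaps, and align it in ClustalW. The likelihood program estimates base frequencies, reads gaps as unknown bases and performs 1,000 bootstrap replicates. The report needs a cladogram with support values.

Multiple substitutions hiding the signal would be the standard objection, but at this identity saturation is unlikely. What makes me pause is that one program's estimate becomes another's data. That can cancel the benefit of a detailed model, if the details it interprets are those the first program gets wrong.

With ClustalW, unrelated bases get pushed into shared columns, and an indel likelihood invents insertion and deletion histories to fit. Even at 94% identity, that can turn its topological advantage into a slight loss, though a benefit on branch-length scores may remain.

But this requires a model of indels, and ours reads gaps as unknown bases. It already treats them as missing, which is the appropriate default for topology from this aligner. Nor does a cladogram display branch lengths. I'll approve the plan as written: align, fit the tree, run the 1,000 replicates and report the supported groups.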